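A fly anatomist would naturally expect that measuring the standard brain compartments will reveal where the sexes differ. The most strongly male-enlarged regions, however, do not follow those boundaries. Each is measured together with tissue that differs little, and a conspicuous enlargement is overlooked.

Root counts can mislead too. Seedlings transferred to the inhibitor fluridone branch more along their existing root and less along later growth, so a whole-root count may show nothing. Whether the other parts are indifferent or opposed, adding them in drags a local effect toward zero.

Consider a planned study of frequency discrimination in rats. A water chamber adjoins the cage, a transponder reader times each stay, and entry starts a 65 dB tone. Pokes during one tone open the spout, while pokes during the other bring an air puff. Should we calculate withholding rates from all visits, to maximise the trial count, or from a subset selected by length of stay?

The first option treats a possibly mixed population as uniform. Drinking attempts, like the enlarged brain regions, carry the difference, while passing visits resemble the surrounding tissue. In mice, many very brief visits are probably not attempts to drink, and the same should be suspected in rats.

Imagine that an engaged rat withholds on 80% of punished visits (hits) and 20% of safe ones (false alarms). If a quarter of all visits are pokeless regardless of tone, these rates become 85% and 40%. Sensitivity, d′, drops from about 1.7 to 1.3, and the threshold is overestimated.

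Plot safe-visit durations, ideally from before conditioning. If there is no distinct peak of brief, pokeless visits, keep everything. If there is one, take the second option, fixing a cutoff that covers the peak before computing d′ and applying it to both tones regardless of response. Unlike a root zone marked at transfer, duration can itself depend on the stimulus, because some quick exits are avoidance. Therefore compare the fractions excluded for each tone, distrust the filter if hits collapse, and report thresholds with and without it.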